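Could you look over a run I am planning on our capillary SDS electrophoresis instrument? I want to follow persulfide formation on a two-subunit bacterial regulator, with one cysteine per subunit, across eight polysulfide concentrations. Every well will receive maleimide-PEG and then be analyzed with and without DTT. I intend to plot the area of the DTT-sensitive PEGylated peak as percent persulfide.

Add a third injection at every concentration, containing treated protein with neither PEG nor reductant. On gels, a polysulfide-treated single-cysteine protein can run wholly as a dimer, although its labeled counterpart runs as a monomer carrying DTT-removable PEG. Expect the same risk in a capillary, where your two planned injections would miss it.

Compare the three traces dose by dose. Wherever the PEG-free sample is monomeric, your persulfide reading is reasonable. Wherever a dimer peak vanishes on labeling, plot "DTT-reversible adduct," count it as support for sulfur incorporation, and leave the starting species unnamed.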